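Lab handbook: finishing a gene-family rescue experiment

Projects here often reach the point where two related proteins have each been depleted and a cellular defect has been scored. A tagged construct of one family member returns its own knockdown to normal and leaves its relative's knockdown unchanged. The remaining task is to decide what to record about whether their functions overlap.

1. Record the failed cross-rescue as unresolved. Tags can permit complete self-rescue while preventing substitution, though how frequently is unknown.
2. Retest both knockdowns with each protein untagged and knockdown-resistant, because the question concerns the native proteins.
3. Include the fusion, unrescued knockdowns and normal cells to gauge recovery, and immunoblot to expose dose differences.
4. Accept substitution at that expression level if the untagged protein cross-rescues, since the fusion's failure cannot outweigh this.
5. Record non-redundancy for this readout only if it fails despite adequate expression and self-rescue, while restoring the depleted relative works. Otherwise, technical failure remains possible.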